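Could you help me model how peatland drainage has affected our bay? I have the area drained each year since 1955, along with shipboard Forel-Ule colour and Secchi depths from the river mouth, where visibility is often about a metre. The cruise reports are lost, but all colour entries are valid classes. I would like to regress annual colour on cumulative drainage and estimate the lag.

Before fitting lags, count each year's readings of 12 or more at Secchi depths of roughly 2 m or less. Early crews may have carried only the Forel set (1-11), without the browner Ule set (12-21). Adding Ule later would create false browning that your model would attribute to drainage. Multiply each year's number of turbid samples by the share of comparable samples reaching 12 in full-scale years. Where many are expected but almost none appear, exclude the whole period, even without documentation. Fit only from when high classes appear consistently.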